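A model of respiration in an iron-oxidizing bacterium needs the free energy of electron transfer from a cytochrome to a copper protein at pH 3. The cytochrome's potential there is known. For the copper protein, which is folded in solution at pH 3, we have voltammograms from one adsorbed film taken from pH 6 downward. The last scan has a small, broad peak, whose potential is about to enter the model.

Since ΔG = −nF(E_acceptor − E_donor), a 60 mV error costs about 6 kJ/mol for one electron. Peak charge is proportional to the amount of electroactive protein, so a collapsed peak represents a possibly abnormal remnant. Acid can permanently inactivate adsorbed protein despite solution stability, probably through distortion.

A harmless pH effect must reverse. Therefore, take fresh films from pH 6 to progressively lower values and back, one per value. Compare final/initial baseline-subtracted peak areas with a constant-pH control. Unless pH 3 gives a clear wave and comparable recovery, report ΔG there as undetermined.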